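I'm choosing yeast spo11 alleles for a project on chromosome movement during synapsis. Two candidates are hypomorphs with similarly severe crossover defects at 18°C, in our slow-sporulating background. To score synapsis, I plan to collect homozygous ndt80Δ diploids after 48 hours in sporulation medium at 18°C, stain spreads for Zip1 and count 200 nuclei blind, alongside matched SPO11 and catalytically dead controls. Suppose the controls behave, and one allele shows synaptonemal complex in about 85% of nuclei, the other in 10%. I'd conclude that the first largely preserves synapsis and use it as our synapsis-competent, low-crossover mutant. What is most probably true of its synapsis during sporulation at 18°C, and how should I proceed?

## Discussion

Blind scoring of 200 nuclei makes sampling error an implausible explanation for 85% against 10%. The catalytically dead control shows what Zip1 aggregates look like without breaks, so mistaking polycomplexes for synapsis is also unlikely. The difference between the arrested strains is probably real.

What matters next is whether arrested cells represent cells passing through meiosis. Deleting NDT80 is a convenient way to collect pachytene nuclei when breaks are plentiful and synapsis finishes promptly, because the arrest then preserves a state the cells would have reached anyway. A spo11 hypomorph may not meet that condition. Ndt80 normally helps end break formation as well as triggering prophase exit and disassembly of the synaptonemal complex. Without it, chromosomes that have not engaged their homologues remain able to receive breaks, so weak Spo11 activity can gradually accumulate enough events to support synapsis. With Ndt80 present, a cell making few breaks generates little checkpoint signal and may leave prophase before reaching that point.

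Slow sporulation at 18°C might mean that 48 hours adds less extra time than it would in a fast strain, but it does not establish that the arrest adds none. The controls cannot settle this, since one has ample activity and the other has none to accumulate. The severe crossover defect is also suggestive, because synapsis in budding yeast largely initiates at sites destined to become crossovers. The two alleles could thus differ mainly in their ability to catch up during arrest.

Most probably, the first allele has delayed and incomplete synapsis during ordinary sporulation, and 85% substantially overstates its competence, although the extent is uncertain. Before adopting it, run a Zip1 time course at 18°C in NDT80 diploids carrying each allele and SPO11, scoring partial and complete synapsis against meiotic divisions. Use it as synapsis competent only if full synapsis approaches the wild type in frequency and timing.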